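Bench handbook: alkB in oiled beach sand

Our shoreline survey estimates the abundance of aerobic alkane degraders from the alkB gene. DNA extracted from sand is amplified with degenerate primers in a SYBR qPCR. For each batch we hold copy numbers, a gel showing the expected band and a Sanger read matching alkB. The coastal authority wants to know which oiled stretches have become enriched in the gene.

1. Treat the counts as potentially inflated. SYBR also measures unrelated products of broad primers, which can share one band and go unseen in a Sanger read.
2. Assay unoiled sand from the same beach, because values near that background do not show enrichment.
3. Deep-sequence products from high, low and unoiled samples, and search a general database to expose unrelated genes.
4. Multiply each count by its fraction of alkB reads. This only tests sensitivity, because reamplification shifts proportions.
5. If the fraction is low or enrichment disappears, redesign the primers around confirmed local sequences and retest.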